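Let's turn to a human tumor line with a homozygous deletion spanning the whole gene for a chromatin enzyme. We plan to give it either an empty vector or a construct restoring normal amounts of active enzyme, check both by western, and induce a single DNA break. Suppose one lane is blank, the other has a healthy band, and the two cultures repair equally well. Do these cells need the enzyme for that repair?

Matching curves arise when repair can proceed without a protein, but they can also arise when an experiment leaves enough of it behind. That is the worry with siRNA. In human cancer cells, SIRT1 can look strongly depleted on a blot and still give substantial ChIP signal at an induced break.

Now look at our starting material. The gene is missing altogether, so the empty-vector cells have no enzyme to send to the break. We take the comparison at face value and conclude that, within our assay's sensitivity, the enzyme is dispensable for this repair.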